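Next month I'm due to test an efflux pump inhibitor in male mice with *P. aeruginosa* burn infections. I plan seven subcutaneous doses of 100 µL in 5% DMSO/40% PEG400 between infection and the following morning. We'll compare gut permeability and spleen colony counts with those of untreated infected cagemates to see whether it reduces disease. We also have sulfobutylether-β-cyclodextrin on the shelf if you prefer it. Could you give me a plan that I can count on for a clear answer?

Each treated mouse's readings will reflect the infection, the inhibitor and 700 µL of vehicle. Those vehicle injections alone lower spleen counts and gut inflammation, and about halve permeability. Comparison with untreated cagemates would assign all of that to your inhibitor. Judge it instead against vehicle given at the same volume, site and times.

Is that sure to work? It does stop you crediting the drug with the vehicle's benefit. It doesn't guarantee a detectable effect, since less disease remains and you may need larger groups.

Cyclodextrin is no sure cure either, only the first replacement to try. It isn't established as inert here, and if the benefit comes from fluid rather than solvents, which is unresolved, it could help just as much.

So first run an adequately sized, drug-free pilot of vehicle, equal-volume saline and no injections. Keep DMSO/PEG400 unless it meaningfully beats saline. If it does, check solubility in 10–20% w/v cyclodextrin and repeat the pilot. Should no replacement pass, use the lowest practical DMSO/PEG400 exposure, with matched controls and groups sized for a smaller effect.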